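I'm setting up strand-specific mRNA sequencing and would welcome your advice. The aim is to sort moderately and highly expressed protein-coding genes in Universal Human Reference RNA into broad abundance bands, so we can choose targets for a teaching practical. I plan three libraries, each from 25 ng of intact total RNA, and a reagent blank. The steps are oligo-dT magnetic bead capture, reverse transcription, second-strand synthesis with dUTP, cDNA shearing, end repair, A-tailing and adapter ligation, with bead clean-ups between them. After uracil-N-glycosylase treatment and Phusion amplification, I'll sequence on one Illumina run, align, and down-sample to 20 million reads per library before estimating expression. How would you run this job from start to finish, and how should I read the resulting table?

Let's first count what 25 ng gives us: roughly 0.5 ng of mRNA, or several hundred million transcripts. Even at 1% recovery, a gene at 30 transcripts per million (TPM) contributes over a hundred molecules. Sampling noise is then around 10%, far too small to disrupt tenfold bands.

We are comparing different genes, so GC, length and poly(A) capture biases will not cancel, and all three libraries will share them. With intact RNA and restrained PCR, these should usually stay within roughly twofold, mainly moving genes near boundaries.

So we can proceed as planned. We capture mRNA in low-bind tubes, reverse transcribe, remove free dTTP, and make the dUTP strand. We then shear to about 200–300 bases, repair, A-tail, ligate diluted adapters and clear the dimers. After glycosylase treatment, we amplify minimally, probably for 13–15 cycles. We sequence, confirm that the blank is essentially empty, check strandedness, duplication and coverage, then down-sample and quantify as reverse-stranded.

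We read the table as approximate relative abundance of polyadenylated RNA, using bands such as 10–100, 100–1,000 and above 1,000 TPM. These should reproduce well. For teaching, we choose mid-band genes that agree across libraries, avoiding non-polyadenylated histone transcripts and close paralogues.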